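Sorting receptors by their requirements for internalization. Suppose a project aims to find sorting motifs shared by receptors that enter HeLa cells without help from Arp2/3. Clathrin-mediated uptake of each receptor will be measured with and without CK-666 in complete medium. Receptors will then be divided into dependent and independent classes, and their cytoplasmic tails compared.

The motif search inherits any classification error. Branched actin can remain abundant under CK-666 in 2–10% serum, so dependent receptors may appear independent. For strong, though incomplete, inhibition in HeLa, culture attached cells for about 18 hours in DMEM containing 0.1% serum. Then apply 200 µM drug for 4 hours in L-15 containing 0.1% serum. Measure uptake against equally starved DMSO controls, and use platinum replicas to score the fraction of coats contacting branched actin. Admit receptors to the independent class only after seeing those networks largely removed.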